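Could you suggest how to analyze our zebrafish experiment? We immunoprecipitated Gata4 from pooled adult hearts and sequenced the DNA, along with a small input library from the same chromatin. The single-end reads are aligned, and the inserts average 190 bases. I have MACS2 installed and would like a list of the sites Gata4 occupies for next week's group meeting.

A single run against input could report noise as binding. MACS2 takes local background from the control, so a thin input can underestimate it and multiply the calls. Run with and without `-c`, both times using `--nomodel --extsize 190 -q 0.05`. Inspect the input-dependent peaks separately: do they rise above flanking ChIP coverage and carry more GATA motifs than matched random regions? If so, keep the input. Otherwise, take the no-control list, minus sites with obvious input pileups. Evidence for this problem is limited, so let that inspection decide.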